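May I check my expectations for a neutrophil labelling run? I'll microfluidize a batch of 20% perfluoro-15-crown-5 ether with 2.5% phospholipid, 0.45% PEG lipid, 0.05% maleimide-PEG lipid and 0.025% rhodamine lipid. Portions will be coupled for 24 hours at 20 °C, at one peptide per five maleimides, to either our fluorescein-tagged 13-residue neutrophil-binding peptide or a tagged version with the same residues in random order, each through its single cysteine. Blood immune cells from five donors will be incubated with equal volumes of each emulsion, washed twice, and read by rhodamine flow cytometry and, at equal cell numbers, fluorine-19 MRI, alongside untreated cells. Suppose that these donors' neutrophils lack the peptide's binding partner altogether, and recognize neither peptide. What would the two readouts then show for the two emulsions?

With no binding partner and neither peptide recognized, I'm left with whatever the cells do to the droplets anyway. PEG reduces adsorption and phagocytosis without abolishing them, so monocytes and neutrophils should take up some emulsion, and two washes won't remove what is inside. Rhodamine reports the lipid coat and fluorine-19 reports the core, and neither depends on the peptide.

Could the two emulsions differ enough in size, brightness or fluorine content to mimic targeting? That would matter with separate preparations, but these are portions of one batch, with droplet size, rhodamine and perfluorocarbon set before coupling. Both then get the same 24 hours and peptides of identical composition and essentially identical charge. Sequence could alter coupling or aggregation a little, but maleimide lipid is only about one sixtieth of the coat by mass, and at most a fifth of it carries peptide. A convincing false signal would need something like a twofold difference in dose or uptake, and I see nothing here likely to produce that.

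I also wonder about the leftover maleimides, which could attach to cell surface thiols if they haven't hydrolyzed. That might raise the background, but both emulsions carry the same excess, so it wouldn't favor either.

I therefore expect the two emulsions to look essentially alike by both methods. On flow cytometry, neutrophils should show a similar modest rhodamine shift above untreated cells, with monocytes probably as bright or brighter and lymphocytes close to baseline. On MRI, equal cell numbers should give similar weak fluorine signals, possibly both below the detection limit, while untreated cells give none. Donors may vary in overall uptake, but there should be no consistent advantage for the binding peptide over the scrambled one, and any signal above untreated cells would be nonspecific labelling.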